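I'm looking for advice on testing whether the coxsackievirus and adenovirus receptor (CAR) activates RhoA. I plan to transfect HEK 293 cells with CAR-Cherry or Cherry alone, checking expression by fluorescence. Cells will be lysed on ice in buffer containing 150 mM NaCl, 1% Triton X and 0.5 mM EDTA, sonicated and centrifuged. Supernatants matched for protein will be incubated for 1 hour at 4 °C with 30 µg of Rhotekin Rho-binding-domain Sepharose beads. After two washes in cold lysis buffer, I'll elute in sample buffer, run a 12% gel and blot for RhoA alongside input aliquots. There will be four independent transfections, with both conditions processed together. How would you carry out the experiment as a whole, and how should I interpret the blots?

This pull-down suits your question. A consistently higher ratio of bead-bound to input RhoA with CAR-Cherry than with Cherry alone means that CAR expression increases active RhoA in these cells.

Harvest about 24 to 48 hours after transfection, at similar confluence and transfection efficiency, after a few hours in low serum to reduce basal activity. Make sure the lysis and wash buffer includes protease inhibitors and 5 to 10 mM MgCl2, comfortably exceeding the EDTA, because RhoA needs magnesium to hold its nucleotide. Sonicate briefly, clear quickly, save an input aliquot and add roughly 0.5 to 1 mg of fresh lysate protein to the beads. Bind, wash and elute as planned. Run each pair on the same gel and measure the band near 21 kDa at unsaturated exposures. Report all four fold changes and compare the log ratios with a paired test.

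You might wonder whether the beads also retain enough GDP-bound RhoA for the band simply to track abundance. Rhotekin's binding domain strongly prefers the GTP-bound conformation, and the washes remove most weakly held protein. Any remaining background is shared by both conditions and would tend to shrink a fold change, while your inputs reveal and correct for differences in total RhoA. It is therefore not a plausible source of false activation.

A stronger pull-down band with unchanged input indicates activation, although it need not be a direct action of CAR. If both bands rise in proportion, there is more RhoA with the same active fraction. An unchanged ratio with clearly measurable bands means no detectable activation at that time, and a lower ratio indicates suppression. Untransfected cells dilute the response, so even a modest increase is meaningful if it recurs across your four transfections.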